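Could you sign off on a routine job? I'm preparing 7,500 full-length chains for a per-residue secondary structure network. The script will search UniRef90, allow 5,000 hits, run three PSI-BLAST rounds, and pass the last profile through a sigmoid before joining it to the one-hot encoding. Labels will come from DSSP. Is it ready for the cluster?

Your script keeps only the endpoint of a process that moves steadily outward from the query. That suits a hunt for remote matches, but the intermediate stages may represent the query more faithfully. By round 3, you're including proteins whose helices and strands can end in different places, which probably dilutes the information your labels depend on. The job would finish normally, and you might never notice a point or two of lost accuracy.

Make one revision first: keep the early profiles, because rounds 1 and 2 stacked can outpredict round 3. Add `-save_each_pssm -save_pssm_after_last_round`, and confirm on a few chains that each is written. If a search converges early, reuse its first profile. Store raw log-odds, which may do marginally better than sigmoid values. Other labs have had mixed outcomes, so compare the stack against round 3 on validation chains over several seeds in a small trial. If it does at least as well, submit with `-num_iterations 2`.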